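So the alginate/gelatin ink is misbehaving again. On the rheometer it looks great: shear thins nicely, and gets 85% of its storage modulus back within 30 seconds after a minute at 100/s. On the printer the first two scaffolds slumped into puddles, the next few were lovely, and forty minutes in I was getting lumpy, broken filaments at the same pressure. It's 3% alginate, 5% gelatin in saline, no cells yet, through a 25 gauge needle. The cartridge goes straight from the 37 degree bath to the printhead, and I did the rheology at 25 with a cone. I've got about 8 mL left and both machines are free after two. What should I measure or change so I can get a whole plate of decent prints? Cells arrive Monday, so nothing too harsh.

Your ink is almost certainly cooling and gelling in the cartridge. At 37 degrees the gelatin is molten, so it puddles, then it passes through a printable window and sets too far. Your test at 25 missed that history.

At two, load about 0.5 mL at 37, drop to 25, and follow the moduli for an hour at 1 Hz and 1% strain with a solvent trap. Remelt and repeat at 27. You want a temperature where the storage modulus sits above the loss modulus and changes only slowly for as long as a plate takes. Gelatin keeps stiffening even at constant temperature, so note the waiting time too.

Then hold the printhead there, probably around 25 to 28, and wait that long, typically 20 to 30 minutes, before printing. Cool the bed to about 15 to 20, and run a full timed plate with 3 to 4 mL. Purge after pauses, since the needle cools fastest. Crosslink in about 100 mM calcium chloride for five minutes.

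Without a heated printhead, split the ink into small cartridges and stagger them out of the bath, using each during the window that worked before. Ten minutes at 37 will reset lumpy ink.

For Monday, rehearse with medium added in place of the cell suspension, because that dilution shifts the window. A tapered 22 gauge tip is gentler if you can spare the resolution.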